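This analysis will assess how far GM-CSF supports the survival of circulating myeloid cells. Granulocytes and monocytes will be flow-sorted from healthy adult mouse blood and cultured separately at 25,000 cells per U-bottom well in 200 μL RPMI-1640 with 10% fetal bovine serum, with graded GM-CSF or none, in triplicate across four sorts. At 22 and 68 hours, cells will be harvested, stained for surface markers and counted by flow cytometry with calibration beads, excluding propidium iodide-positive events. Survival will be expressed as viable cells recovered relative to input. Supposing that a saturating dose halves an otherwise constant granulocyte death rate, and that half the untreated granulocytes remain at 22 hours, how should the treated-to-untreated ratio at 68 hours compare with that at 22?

I'll start with what a constant death rate implies. If half the untreated granulocytes remain at 22 hours, their half-life is 22 hours, and halving the death rate extends it to 44 hours. At 22 hours, treated survival is then about 71% against 50%. At 68 hours, just over three untreated half-lives, it is about 34% against 12%.

Before trusting that, I should ask whether the counts reflect survival alone. GM-CSF is also a growth factor, and bead counting cannot distinguish a surviving cell from a newly produced one. However, granulocytes in healthy adult mouse blood are overwhelmingly mature and unable to divide. From 25,000 cells, I expect about 8,600 treated survivors at 68 hours, so even a 20% inflation would need some 1,700 extra cells that pass the granulocyte gate. That would take roughly a hundred contaminating progenitors each dividing four times. Progenitors are rare in normal blood and depleted further by sorting, so I find that unlikely. Limited division is more conceivable among the monocytes, but they are in separate wells.

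I also wonder whether GM-CSF could make cells stickier and reduce their recovery. It would have to strand about half the treated cells, selectively at the later harvest, to erase the predicted widening. That is implausible for granulocytes harvested with thorough resuspension. The roughly 2,900 untreated survivors are also enough to count reliably.

I therefore expect the treated-to-untreated ratio to rise from about 1.4 at 22 hours to about 2.9 at 68 hours, roughly doubling. It follows 2 raised to the power t/44, with t in hours. The larger late ratio reflects the same protection accumulating over time, and needs neither proliferation nor a strengthening effect of GM-CSF to explain it.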